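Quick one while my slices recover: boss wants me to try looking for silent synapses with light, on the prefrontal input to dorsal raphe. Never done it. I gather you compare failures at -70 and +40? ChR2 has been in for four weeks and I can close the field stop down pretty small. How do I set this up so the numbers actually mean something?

Yes, more failures at -70 than +40 mV suggests silent synapses, provided the light recruits the same axons every time.

1. Use cesium internal with QX-314 and 100 µM picrotoxin, without TTX or 4-AP.
2. Aim 1 ms flashes at axons away from the cell, since illuminating boutons distorts release. Barely lit boutons may give small, late events that pass for failures. This isn't universal, so check with a power series at each site. Use the lowest power where failures and success amplitude plateau with short, fixed latency. Otherwise you may be counting spike failures. Roughly 50% failures at -70 is convenient, but get there by shrinking or moving the spot rather than dimming it.
3. Keep the light fixed and collect 50 to 100 trials per potential, 10 seconds apart, returning to -70 to check drift.
4. Score blind, then confirm that APV equalizes the failure rates.

The silent fraction is 1 - ln(F at -70)/ln(F at +40), with F the failure fraction, assuming similar release probabilities. If responses are unreliable, wait until six to eight weeks of expression.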